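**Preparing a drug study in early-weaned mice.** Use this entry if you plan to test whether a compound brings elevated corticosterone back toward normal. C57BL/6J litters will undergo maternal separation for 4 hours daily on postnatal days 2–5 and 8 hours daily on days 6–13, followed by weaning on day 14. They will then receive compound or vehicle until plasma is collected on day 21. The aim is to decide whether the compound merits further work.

Day 21 corticosterone in this model is elevated when pups eat recovery gel alone, and close to dam-reared levels when they eat moistened complete chow.

1. Feed reformulated DietGel Recovery alone from day 14. It raises the hormone in both sexes, whereas chow would leave little or no excess for the compound to reverse.
2. Supply one cup for up to four pups or two for larger litters, renewed every two to three days. A fixed ration keeps the arms comparable.
3. Never deliver the compound in chow mash. The food could be mistaken for a drug benefit.
4. Set humane endpoints beforehand and weigh daily, because the pups will be underweight.
5. Use about 16 × (SD/difference)² litters per arm, taking the SD of gel-fed litter means and the reduction worth detecting. This gives 80% power at two-sided α = 0.05.
6. Report product, formulation, amount, feeding window and chow access, so follow-up work can match them.
7. Advance the compound if it lowers corticosterone against identically fed vehicle litters, and describe it as reducing a diet-dependent rise.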